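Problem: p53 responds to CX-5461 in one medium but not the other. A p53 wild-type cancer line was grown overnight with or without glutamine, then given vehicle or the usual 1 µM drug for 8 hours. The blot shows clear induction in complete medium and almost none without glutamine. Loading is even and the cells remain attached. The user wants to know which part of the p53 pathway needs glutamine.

The 1 µM dose has only been shown to work in complete medium. Without glutamine, it can fail even to lower pre-rRNA, so the p53 pathway may have had nothing to respond to. About 10 µM can restore both the pre-rRNA fall and the p53 rise. The cause of this resistance is unresolved, but the cells still synthesise uL5 and uL18, the ribosomal proteins that stabilise p53 by inhibiting MDM2.

Remedy: find the effective dose in the deprived medium.

1. Precondition for about 16 hours with or without 4 mM glutamine.
2. Treat both sets for 8 hours with vehicle, 1 µM or 10 µM CX-5461, adding intermediate doses if possible. Include an MDM2 inhibitor, which should raise p53 in either medium. Do not refeed before harvest.
3. Blot for p53 and measure pre-rRNA by RT-qPCR against the 5′ external transcribed spacer. Normalise to each medium's own vehicle.
4. Adopt the lowest dose that changes both readouts. If neither moves, suspect the dose. Investigate downstream steps when pre-rRNA falls and p53 stays flat.
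5. Confirm reduced transcription by nascent RNA labelling, since abundance also depends on lifetime. To measure lifetime, add 20 µM actinomycin D, sample over an hour and fit ln(abundance) against time. A slope of −k gives a half-life of ln(2)/k.
6. Verify the source of any restored p53, because CX-5461 also targets topoisomerase II. Measure γH2AX, test whether uL5/uL18 knockdown removes the response, and compare separately titrated BMH-21.

Limits: the evidence for rescue comes from cultured colorectal cancer cells, so titrate again for another line, another drug or dialysed serum. Removing glucose, amino acids and serum together is a different case. There, 10 µM lowers pre-rRNA without inducing p53, probably because translation is suppressed.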